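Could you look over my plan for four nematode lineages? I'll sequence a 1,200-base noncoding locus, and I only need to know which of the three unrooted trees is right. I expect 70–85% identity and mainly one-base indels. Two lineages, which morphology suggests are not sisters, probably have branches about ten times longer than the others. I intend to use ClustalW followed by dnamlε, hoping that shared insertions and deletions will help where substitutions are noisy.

I would make gaps as missing data your primary analysis. For simulated DNA with that tree shape and divergence, aligned by ClustalW, counting gaps with dnamlε lowers the chance of the right tree by something like 20 percentage points. On balanced quartets, the two approaches come out about even.

Alignment error is what costs the indel model its advantage, and it does so even at 94% identity. If the damage comes from unrelated bases being pushed into shared columns, the model is being asked to explain histories that never occurred. How large the penalty would be at your real locus is less certain, so here is how to estimate it.

First, set up four-taxon trees with two non-sister branches ten times longer than the rest. Add a milder rate contrast, and a version in which the fast lineages are sisters, in case morphology misleads you.

Second, simulate about 400 families per scenario, using 1,200 bases, your expected identity range and mainly one-base indels.

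Third, throw away the true alignments by stripping out the gaps, and run ClustalW exactly as you will on the worms. This step matters most, since the true alignments would give dnamlε a quality of evidence you will never have.

Fourth, analyze every realignment both ways and compare the topologies with the known tree. Give each family +1 if only dnamlε is right, −1 if only the missing-data analysis is right, and 0 otherwise.

Finally, average those values within each scenario and compute the standard error as their standard deviation divided by the square root of the number of families. Leave branch lengths out of the scoring, since you don't need them.

Unless dnamlε is more than two standard errors ahead in the scenarios you find credible, choose among your three trees with gaps treated as missing.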